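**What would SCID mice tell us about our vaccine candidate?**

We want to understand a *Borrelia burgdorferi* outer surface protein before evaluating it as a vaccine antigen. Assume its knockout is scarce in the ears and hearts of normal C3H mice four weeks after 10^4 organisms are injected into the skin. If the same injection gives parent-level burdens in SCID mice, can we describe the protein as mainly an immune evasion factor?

**Best answer:** Not yet, because that inoculum could conceal a colonization role in SCID mice. The DbpA/DbpB knockout draws level with its parent there at roughly 10^4 but loses ground at roughly 10^3. That is a thinly supported precedent from one mutant, so check yours.

Try knockout and parent in small SCID groups at both doses, reading burdens on day 28. If the parent infects dependably and the knockout is clearly lower at either, report a role independent of adaptive immunity. Otherwise, go closer to the parent's infectious threshold before calling it an evasion factor.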